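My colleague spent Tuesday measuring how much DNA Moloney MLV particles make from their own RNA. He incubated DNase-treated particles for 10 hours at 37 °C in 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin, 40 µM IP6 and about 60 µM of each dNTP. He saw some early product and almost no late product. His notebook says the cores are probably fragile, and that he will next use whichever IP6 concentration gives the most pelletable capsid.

Blaming fragile cores would mistake an incomplete reaction mix for a defect in the particles. His recipe has no ribonucleoside triphosphates, and without millimolar amounts, long products nearly vanish under these conditions.

His next step would mislead him further. Core recovery climbs all the way to millimolar IP6, while DNA synthesis is best at 40–80 µM and drops above 160 µM. GTP and UTP likewise give sturdier cores without rescuing the reaction.

He should keep his IP6 where it is and add neutralized ATP to 6.7 mM, GTP to 1.75 mM, UTP to 0.7 mM and CTP to 0.18 mM. More simply, he can use 6.7 mM ATP or CTP alone. He should not economize, since a fifth of the mixture is far too little. Although nucleotides will now exceed magnesium, he should not raise magnesium without testing it.

I would run the old and new recipes side by side, because the requirement may vary between buffers. Late qPCR signal and an endpoint product of about 1.5 kb should decide between them.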